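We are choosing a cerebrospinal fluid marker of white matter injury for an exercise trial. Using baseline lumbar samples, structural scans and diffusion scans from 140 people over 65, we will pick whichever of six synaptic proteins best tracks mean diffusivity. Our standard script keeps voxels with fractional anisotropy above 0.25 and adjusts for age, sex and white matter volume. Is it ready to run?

You are picking a winner on a score that something irrelevant could boost, and such contests favour whichever entrant gets the biggest boost. When people sort briefly flashed symbols, a rule that puts the barely visible ones in one category can look easier, probably because a blank impression gives away the answer.

Your candidates could get similar help from ventricle size. Enlarged ventricles may lower protein concentrations by dilution and raise diffusivity through fluid in the voxels. The association can survive both your safeguards, so you might select the best gauge of ventricles.

Add one step first. Regress total ventricular volume on intracranial volume and include the standardised residual in a second fit, using the same participants. Repeat for all six proteins in each region, since they need not be equally affected. Compare coefficients and confidence intervals, not just significance. Favour a protein whose coefficient holds, and record any that shrink substantially as impossible to separate from ventricular enlargement.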